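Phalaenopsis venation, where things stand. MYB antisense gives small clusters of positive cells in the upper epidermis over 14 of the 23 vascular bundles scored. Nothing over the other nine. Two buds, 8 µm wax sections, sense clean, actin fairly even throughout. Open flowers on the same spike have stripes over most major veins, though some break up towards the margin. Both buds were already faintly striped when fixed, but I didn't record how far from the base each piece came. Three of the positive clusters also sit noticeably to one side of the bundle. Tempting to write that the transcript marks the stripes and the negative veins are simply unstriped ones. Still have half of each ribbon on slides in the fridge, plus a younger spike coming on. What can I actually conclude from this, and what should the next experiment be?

You can conclude that the transcript occurs in upper epidermal clusters near some veins (14 of 23, two buds), but not that it marks stripes. Negatives could be unstriped veins, stripe gaps or missed clusters, and offsets could reflect oblique sectioning.

1. Check the fridge slides under brightfield before dewaxing. Anthocyanin can survive in wax and then vanish during in situ processing, as in snapdragon, though faint orchid stripes may not show. If they do, photograph every section.
2. Hybridise the ribbons in order, following each bundle. Negatives turning positive would indicate patchy expression along veins. Align the before and after images by anatomy and score pigment and signal independently, asking whether negative veins lack colour and offset clusters match offset stripes.
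3. Photograph faintly striped petals from at least three new buds, notch them and record distance from the base before fixing. Cut serial transverse sections through striped, interrupted and unstriped veins, imaging any colour in wax and scoring blind to the photographs.
4. Include an unpigmented bud to see whether expression precedes colour.

If no colour survives and alignment proves unreliable, photograph fresh hand sections and fix the adjoining tissue.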